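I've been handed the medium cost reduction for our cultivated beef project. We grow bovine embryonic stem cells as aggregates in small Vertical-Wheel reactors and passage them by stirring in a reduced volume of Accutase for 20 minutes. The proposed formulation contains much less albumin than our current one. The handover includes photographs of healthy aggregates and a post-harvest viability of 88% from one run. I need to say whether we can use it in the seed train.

What stands out is that the medium changed while the fast, low-volume harvest stayed the same, and nobody counted the cells before it. That 88% describes only what reached the counter. Lysed cells and cells tangled in DNA are absent from it. Human pluripotent cultures can lose around half their cells this way and still read as healthy. I don't know whether bovine cells do, so I'll measure it.

I'll set up a sacrificial reactor in each formulation. Before letting anything settle, I'll draw 3 mL of evenly suspended culture and log the volume that remains. The pellet gets 1 mL Accutase at 37°C for 20 minutes, with a flick every five minutes and trituration saved for the end. The mean of triplicate counts, divided by three, gives me the culture density. I'll confirm under the microscope that these aggregates actually disperse.

Next I'll run our normal harvest, watching for threads, surviving aggregates or liquid that fails to turn evenly cloudy. My percent recovery is 100 times the total cells harvested, divided by the product of culture density and remaining volume. Several harvests in our current formulation will define the acceptable range.

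The tube also helps me interpret a shortfall. It sees the enzyme for just as long, so a much better yield there would make shear my first suspect. Trimming digestion time might then achieve little, and stirring out the last clumps might destroy more cells. I would try a slower wheel, a gentle external digest, and a range of Pluronic levels in the growth medium. None is an established cure, and I couldn't blame albumin from this result alone.

The seed train stays on the current formulation until the cheaper one maintains recovery, morphology and fold expansion across three or more reactor-to-reactor passages. I'll use the harvest we intend to keep, and require log cumulative expansion to remain linear with time.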